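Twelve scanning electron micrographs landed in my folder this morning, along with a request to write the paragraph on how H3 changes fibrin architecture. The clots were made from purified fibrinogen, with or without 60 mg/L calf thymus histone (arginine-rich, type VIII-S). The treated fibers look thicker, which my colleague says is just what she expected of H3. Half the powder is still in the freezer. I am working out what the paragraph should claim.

Thicker fibers tell me nothing about which histone went in, since this material can thicken or thin them. Nor does its name make it H3. Mass spectrometry of tryptic digests points to H4 and H2 variants as the bulk, with only minor H3, though that evidence is limited to one lab.

I will write "mixed core histones, 60 mg/L," add the lot, and avoid even "H3-enriched." The leftover powder goes for LC-MS/MS and a 15% gel beside purified standards. Any sentence about H3 must wait for clots made with the individually purified protein.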